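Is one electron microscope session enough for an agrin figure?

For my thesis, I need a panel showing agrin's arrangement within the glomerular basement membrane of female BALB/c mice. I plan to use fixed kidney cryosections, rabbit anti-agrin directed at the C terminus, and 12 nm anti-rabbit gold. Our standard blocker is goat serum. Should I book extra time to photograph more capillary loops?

Spend the time on an extra incubation. Those reagents give very little gold in mouse glomerular basement membrane despite clear agrin fluorescence, so your panel would understate the protein. After washing off the primary, add unconjugated goat anti-rabbit IgG as a bridge, starting at your fluorescent secondary's concentration for two to three hours. Wash and switch to 12 nm anti-goat gold, 1:15 for two hours. This shows agrin's two layers. Since that gold binds goat IgG, replace your serum with 2% IgG-free bovine serum albumin, and book the session for bridged sections and a no-primary control.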